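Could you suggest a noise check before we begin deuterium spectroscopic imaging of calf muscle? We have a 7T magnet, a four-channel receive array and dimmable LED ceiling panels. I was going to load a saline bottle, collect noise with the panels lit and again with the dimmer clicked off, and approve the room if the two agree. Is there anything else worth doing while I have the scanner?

Add a third condition, with the lighting circuit switched off at its breaker, and judge both of your conditions against it. A dimmer can extinguish the panels while their drivers stay live. Your two recordings could therefore agree because they contain the same interference.

Have facilities label the breaker, which may be in the technical room. Get permission to operate it, and verify that ventilation, oxygen monitoring, emergency lights and the intercom are unaffected.

Load your bottle, shut the RF door and acquire at the deuterium frequency with transmission disabled. Hold gain and bandwidth constant, and run through all three conditions several times. Examine the four noise spectra, their standard deviations and the channel covariance.

For each channel, calculate R = SD(condition)/SD(breaker off). The fraction of SNR you retain is 1/R.

If dimmer-off is consistently noisier, use the breaker for all scans, including calibrations. Warn participants about the dark, make sure you can monitor them, and restore power before they come out. The supporting experience comes from one site, so if isolation changes nothing repeatably, keep using the dimmer.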